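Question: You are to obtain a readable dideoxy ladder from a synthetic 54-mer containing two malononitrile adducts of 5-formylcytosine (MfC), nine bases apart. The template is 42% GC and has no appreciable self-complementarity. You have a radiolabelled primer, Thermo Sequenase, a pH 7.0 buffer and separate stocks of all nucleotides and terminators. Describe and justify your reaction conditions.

Model answer: Secondary structure is the usual threat to a ladder, but this template has little opportunity to fold. It does, however, contain positions with ambiguous pairing. At such positions, getting a nucleotide in and continuing beyond it are separate steps, and the substrate that wins the first may do badly at the second. Supplying more of it then increases the amount of unfinished product.

Because MfC reads as T in conversion sequencing, extra dATP seems helpful. In fact, this enzyme inserts both A and G at pH 7.0, and A is the one after which it pauses. Extra dATP would strengthen false stops in all lanes, and the ladder would lose signal at each adduct in turn.

The reactions should therefore favour G, with 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. Incubate 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL for two hours at 60 °C. Separate tubes receive 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP, and a control receives none. If that control still shows strong pausing, reduce the dATP:dGTP ratio further, keeping each terminator proportional to its dNTP.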